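Strip calcium from negatively charged lipid vesicles in low-salt buffer, and a transporter embedded in them can stop working. Restoring calcium revives it, which looks like regulation. Yet magnesium works equally well, probably because the membrane simply needs doubly charged ions. Comparing something with nothing lumps its special properties together with those its whole class shares.

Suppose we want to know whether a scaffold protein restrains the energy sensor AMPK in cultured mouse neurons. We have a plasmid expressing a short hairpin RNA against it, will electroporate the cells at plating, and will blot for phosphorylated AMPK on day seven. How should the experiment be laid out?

This treatment also has both special and shared properties, and an untreated dish would lack both. The targeting sequence corresponds to calcium's identity, and the burden of expressing any hairpin to its charge. If that burden raises the signal, an irrelevant scaffold will look like a brake on AMPK.

In fruit fly neurons, a hairpin with no target can double or triple head phospho-AMPK, probably through the silencing machinery. Controls without an expressed hairpin miss this, and a second hairpin can repeat it. For mouse cells that is only a suspicion, so test it.

Electroporate sister cultures with equal amounts of the same plasmid carrying a non-targeting hairpin. Include empty vector and two or three hairpins against unrelated genes, and blot them together for phosphorylated and total AMPK. Non-targeting against empty vector should reveal any general effect. Judge the scaffold by its knockdown against the non-targeting hairpin.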